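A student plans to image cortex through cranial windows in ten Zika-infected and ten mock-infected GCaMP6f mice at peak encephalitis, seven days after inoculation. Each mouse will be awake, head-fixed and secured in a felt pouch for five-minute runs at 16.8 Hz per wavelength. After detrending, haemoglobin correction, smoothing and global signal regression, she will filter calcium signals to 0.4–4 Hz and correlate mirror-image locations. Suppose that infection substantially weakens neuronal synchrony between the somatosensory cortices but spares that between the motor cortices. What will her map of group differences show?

Her map will show lower left–right correlation in infected mice over the somatosensory cortex, with little or no difference over the motor cortex. Plotted as infected minus mock, it will have a negative patch in each hemisphere. The patches will mirror each other because each pair of locations shares one correlation value.

GCaMP6f reports the pooled activity of local neurons, so when two regions fluctuate together less, their calcium traces become less correlated. The indicator is fast enough to follow activity at 0.4–4 Hz, and sampling at 16.8 Hz comfortably covers that band. Each run contains roughly 120 cycles of even the slowest retained frequency, and ten mice per group should reasonably reveal a substantial loss. Encephalitis may alter blood flow, but haemoglobin correction and removal of the slowest fluctuations limit its contribution.

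Global signal regression deserves a thought, because subtracting a cortex-wide average can shift correlations in regions that have not changed. To erase or relocate this deficit, however, the lost synchrony would have to be carried mostly by that average, or the average would have to differ greatly between groups. A loss specific to the somatosensory pair should largely remain after regression, with only modest shifts elsewhere. The somatosensory deficit will therefore be the dominant feature, against largely preserved motor connectivity.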